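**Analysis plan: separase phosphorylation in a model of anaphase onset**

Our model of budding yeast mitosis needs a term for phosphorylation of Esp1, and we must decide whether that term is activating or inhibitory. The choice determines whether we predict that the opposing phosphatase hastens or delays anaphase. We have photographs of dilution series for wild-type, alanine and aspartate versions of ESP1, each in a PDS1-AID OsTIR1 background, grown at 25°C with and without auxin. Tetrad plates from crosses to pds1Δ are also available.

The customary analysis would pool degron and deletion as "no securin" and score aggravated sickness as lost separase function, which could reverse the sign in our model. Degron cells can retain roughly a tenth to a fifth of their securin and be limited by unrestrained separase.

We will therefore assign no sign until we have compared centromeric wild-type ESP1 with empty vector in the degron parent, at an auxin dose allowing poor but measurable growth.

- If added ESP1 is harmful, we will score suppressing alleles as less active and aggravating alleles as more active.
- If it is beneficial or neutral, we will not apply that scoring, and will retain both model versions.

In the first case, aggravation by aspartate together with suppression by alanine will support activating phosphorylation and a phosphatase that delays anaphase. The converse will support inhibitory phosphorylation. Other patterns will remain unresolved.

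The tetrads will not contribute to the sign, because opposite substitutions can both be synthetically sick with pds1Δ. We will check the assignment against spindle elongation timing and will fit no catalytic constants to growth.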